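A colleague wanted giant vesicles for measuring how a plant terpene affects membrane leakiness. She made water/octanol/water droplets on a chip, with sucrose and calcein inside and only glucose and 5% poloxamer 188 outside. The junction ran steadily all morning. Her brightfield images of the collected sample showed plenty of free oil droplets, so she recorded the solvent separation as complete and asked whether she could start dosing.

Not yet, because burst vesicles also leave free oil. Without glycerol, 5% poloxamer can rupture them as octanol separates. Some labs lose nearly everything and others have no trouble, for unknown reasons. She should label the membranes in a small batch and count those retaining calcein. If they have burst, she should try 0.1% w/v outside and 0.02% inside. Should oil then stay attached in her salt-free solutions, the options, supported by one setup, are confined flow near 1 mm/s, more lipid or negative charge, or one minute at 2,000 × g.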